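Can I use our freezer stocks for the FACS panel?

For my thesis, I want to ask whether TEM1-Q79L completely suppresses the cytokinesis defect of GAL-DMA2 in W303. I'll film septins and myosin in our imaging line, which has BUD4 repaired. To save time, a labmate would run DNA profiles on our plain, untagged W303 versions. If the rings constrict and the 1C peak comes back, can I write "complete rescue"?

Best answer: No, because those results would describe cells that behave differently. With excess Dma2, TEM1-Q79L restores septin clearance and growth with either BUD4 allele, but fully restores division by cytometry only with W303's native truncation. Your labmate's profiles would credit the filmed cells with a rescue they don't achieve.

Hand over the imaging line instead, along with wild-type and GAL-DMA2-only controls that also carry repaired BUD4. Release all three from G1 under induction and follow the 1C peak. If rings constrict but that peak fails to return normally, write "partial rescue."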